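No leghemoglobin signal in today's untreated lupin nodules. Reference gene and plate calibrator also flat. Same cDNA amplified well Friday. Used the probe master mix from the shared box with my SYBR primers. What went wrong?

The probe master mix is almost certainly the cause. It contains no SYBR Green, because it relies on a labeled probe for fluorescence. With primers alone, the product probably formed but gave no signal, which explains why the reference and calibrator were flat too. Your cDNA is very likely fine.

1. Rerun with SYBR master mix, using Friday's primer concentrations and cycling program. Include the calibrator, no template controls and a melt curve.
2. If you want confirmation, run 5 µL from a few failed wells on a 2% agarose gel. Bands of the expected size show that only detection failed. Open the plate away from your setup bench to avoid carryover.
3. If the rerun is also flat, check that the instrument is reading the SYBR channel at the extension step, then test the calibrator with fresh mix and primer dilutions.

If probe mix is all you have, adding EvaGreen to 1x can work, but recheck efficiency and run all the samples you're comparing that way.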